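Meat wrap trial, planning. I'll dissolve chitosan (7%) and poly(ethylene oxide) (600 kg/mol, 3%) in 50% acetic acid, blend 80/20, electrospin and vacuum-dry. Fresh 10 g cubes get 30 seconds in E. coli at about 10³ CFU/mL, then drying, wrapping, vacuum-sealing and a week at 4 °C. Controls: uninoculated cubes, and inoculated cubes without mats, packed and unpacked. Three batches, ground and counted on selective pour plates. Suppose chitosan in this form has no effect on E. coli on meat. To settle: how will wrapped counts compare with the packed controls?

Let's ask what else the mat brings to the meat. Poly(ethylene oxide) makes up roughly a tenth of its polymer. At this molecular weight it is essentially inert, and a few milligrams cannot exert meaningful osmotic stress, so we can dismiss it.

What about acetic acid? Vacuum drying removes most free acid, though some stays as chitosan's counterion. A mat of roughly 50 mg might carry 10 mg, against 10 g of well-buffered meat. We would need sustained surface acidity to kill E. coli, which tolerates mild acid well. Merely inhibiting growth changes nothing, because at 4 °C the controls aren't growing either.

Then we count. If a cube retains roughly 0.1 to 0.3 mL of dip, we have only 10 to 30 CFU/g, or a few colonies per millilitre of a tenfold homogenate. Losing a few cells could then look impressive, so we should plate a larger total volume or raise the inoculum, and grind each cube with its mat to recover everything.

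We expect wrapped counts to be about the same as the packed controls, with both at or somewhat below the starting load. Neither additive is likely to mimic a substantial chitosan effect.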